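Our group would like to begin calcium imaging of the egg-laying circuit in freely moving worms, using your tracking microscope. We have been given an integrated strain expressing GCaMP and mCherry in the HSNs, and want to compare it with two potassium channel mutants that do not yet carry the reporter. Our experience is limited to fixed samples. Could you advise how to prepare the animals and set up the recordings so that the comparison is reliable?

Start by crossing the reporter into both mutants, so all three strains share one insertion. Confirm the genotypes, keep a wild-type sibling line, and check that the reporter doesn't alter egg laying. Inspect HSN morphology in each strain, since some homozygous transgenes disturb it, possibly more in mutants. If yours does, try heterozygotes throughout, mating reporter males to otherwise identical hermaphrodites lacking it and picking fluorescent progeny.

Grow at 20°C, pick late L4s, and record 24 hours later. Transfer each adult with a little food on an agar chunk onto a large coverslip, cover with a smaller one, and allow several minutes to settle.

Record both channels simultaneously with a 20x objective at about 20 frames per second, keeping illumination low and identical. Allow 10 to 30 minutes, since egg laying comes in bouts roughly 20 minutes apart.

Practice on wild type, then aim for 10 to 15 animals per genotype, interleaved across days. Analyze background-subtracted GCaMP/mCherry ratios blind to correct for movement, treating each animal as one replicate.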